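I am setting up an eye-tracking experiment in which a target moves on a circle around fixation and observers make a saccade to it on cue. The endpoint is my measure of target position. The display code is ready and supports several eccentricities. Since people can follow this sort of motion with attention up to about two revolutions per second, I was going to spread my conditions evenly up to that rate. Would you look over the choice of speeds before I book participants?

Lower the range considerably. Long before attention loses the target, saccades start falling short, and on a large orbit your top rate could leave them covering little more than half the radius. That shortfall should not be read as perceived position.

Base the limit on gain, the ratio of saccade amplitude to radius. For a minimum gain g, the highest linear speed is −100 ln[(g − 0.39)/0.56], or about 20°/s for 0.85. Divide by 2πR, with R in degrees, to obtain revolutions per second. Doubling the radius therefore halves the permitted rate. If all eccentricities must share rates, use the largest one's limit.

These constants are provisional, as is the scaling with linear speed, so pilot stationary targets and speeds on either side of each limit. Blank the target at saccade onset and keep the short saccades. Refit gain with observer random effects, checking whether radius still matters, and compare each person's peak velocities with stationary-target saccades of similar size.

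Analyse direction apart from amplitude, and study faster motion through perceptual judgements during fixation.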